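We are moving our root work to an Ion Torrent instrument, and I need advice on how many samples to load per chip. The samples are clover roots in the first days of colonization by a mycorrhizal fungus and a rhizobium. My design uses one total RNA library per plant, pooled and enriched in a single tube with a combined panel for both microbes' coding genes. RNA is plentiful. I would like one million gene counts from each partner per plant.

Change to two capture pools before counting chips. Use poly(A)-selected libraries with the fungal baits and total RNA libraries with the rhizobial baits. Whatever the sequencer, unbaited rRNA can survive capture and consume much of a scarce eukaryote's output. In your shared pool, perhaps a fifth of fungal reads would be coding, even with the bacterium near 90%. Selection should lift that to nearly half.

Each library needs 1,000,000 / (fraction mapping to its target × coding fraction) reads. Begin with coding fractions of 0.45 for the selected fungus and 0.9 for the rhizobium. If half the reads map to the target, that means about 4.4 million and 2.2 million. Add headroom for duplicates and fill chips accordingly.

Verify that the baits cover your annotation and avoid microbial and clover rRNA, and omit rRNA-overlapping genes when counting.

The evidence is slim and labs disagree, so devote one chip to your least colonized root. Align to all three genomes with multimappers retained, inspect the rRNA share, and update both fractions. Finally, subsample the completed runs to confirm that gene discovery flattens.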